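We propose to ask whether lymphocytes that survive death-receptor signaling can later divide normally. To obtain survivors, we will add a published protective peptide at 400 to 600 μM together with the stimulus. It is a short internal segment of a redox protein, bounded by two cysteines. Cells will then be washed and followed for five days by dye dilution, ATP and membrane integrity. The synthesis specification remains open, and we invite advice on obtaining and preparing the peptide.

Many reviewers would object that the peptide might merely postpone death, but five days of follow-up with two viability measures should reveal that. My concern is that the key reagent is defined only as a piece of something larger. Cutting out a piece creates ends that the parent never had, and there is more than one way to finish them. If the choice goes unstated, a reader can copy the piece faithfully and still get a different activity.

Within the protein, these cysteines are joined to their neighbors by amide bonds. Capping mimics that arrangement, but papers often leave caps out of the name, and suppliers omit them unless asked. The consequence could not be guessed from the sequence: such a peptide can protect lymphocytes when capped and severely damage them when uncapped. A free amine beside a thiol may promote peroxide production, although the toxicity is thinly documented and nobody knows which end matters. At the proposed doses, free-ended material should be presumed harmful. It could leave few survivors, whose poor growth would be blamed on the death receptor.

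The proposal should therefore specify N-terminal acetylation and C-terminal amidation for the peptide and all controls, with the certificate checked against the source paper's methods. Reduce the peptide for 30 minutes at 37°C with at least one dithiothreitol per disulfide, and match the carryover in controls. Titrate it alone from about 10 to 600 μM under the intended culture conditions. A harmless serine analog cannot substitute for this test. Generate survivors only at doses where the capped cysteine peptide itself leaves roughly 90% viability or more.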